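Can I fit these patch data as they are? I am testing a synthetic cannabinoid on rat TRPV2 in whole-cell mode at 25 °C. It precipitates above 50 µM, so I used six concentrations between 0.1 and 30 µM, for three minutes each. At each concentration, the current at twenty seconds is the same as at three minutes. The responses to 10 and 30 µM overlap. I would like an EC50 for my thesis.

Yes, go ahead. Trouble arises when a weak, barely soluble agonist leaves TRPV2 current climbing for minutes. Then you would prime once to about 60 °C without agonist and record at 42 °C. Your matching early and late readings show that you already have steady state, so heating is unnecessary. Subtract the pre-drug baseline and fit I = Imax/[1 + (EC50/c)^h], where c is concentration and h is the Hill coefficient. Your overlapping top doses anchor the maximum. Quote the result at 25 °C, along with the voltage.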